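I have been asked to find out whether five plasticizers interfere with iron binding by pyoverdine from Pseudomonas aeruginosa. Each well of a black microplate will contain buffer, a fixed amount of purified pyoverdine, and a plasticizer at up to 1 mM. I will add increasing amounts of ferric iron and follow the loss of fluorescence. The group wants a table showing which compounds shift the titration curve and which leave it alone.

Plasticizers, pyoverdine and microplates together make me pause. Some of these compounds look inactive when P. aeruginosa grows in King B wells, yet at 1 mM they lower its pyoverdine by roughly a fifth to four-fifths in M9 succinate flasks. That is known for one strain at minimum. If I were measuring production, I would repeat my negatives at the top dose in that medium, in shaken flasks one-tenth full.

But my pigment is purified, and I set its amount with a pipette. That discrepancy concerns how much pyoverdine a growing culture makes. Nothing grows in these wells, and flask cultures would answer a question I have not been asked. An ordinary plate titration is what this job needs.

1. I will choose a pyoverdine concentration within the reader's linear range and hold the buffer and pH constant.
2. I will set up triplicate wells for each compound, dose and iron level, with equal solvent throughout and a solvent-only titration on every plate.
3. I will include compound blanks without pyoverdine to measure background. Wells with compound and pyoverdine but no iron will reveal any direct effect on fluorescence.
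4. I will look for cloudiness or separation, since a poorly soluble compound may not be dissolved at its nominal concentration.
5. I will add freshly prepared iron solution and wait for the signal to settle.
6. I will subtract background, divide each reading by its matching iron-free reading, and compare the curves with the solvent curve, allowing for replicate scatter.

An unchanged curve will go in the table as no detectable effect on the iron titration at that dose in this buffer. I am booking the plate reader and doing the whole job in microplates.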